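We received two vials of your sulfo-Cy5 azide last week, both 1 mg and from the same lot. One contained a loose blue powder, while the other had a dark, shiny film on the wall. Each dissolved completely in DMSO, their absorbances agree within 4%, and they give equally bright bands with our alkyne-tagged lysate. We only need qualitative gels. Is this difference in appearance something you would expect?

Yes, that is normal variation, and you can use both vials interchangeably. Sulfo-Cy5 azide can dry as a loose powder or as a thin, glassy film, depending on how the solvent leaves each vial. It also attracts moisture, and a trace is enough to collapse a milligram of powder into a film. A compact layer of cyanine dye looks dark and often has a metallic sheen, while fine particles of the same material scatter light and look blue.

Your own checks cover what matters. Complete dissolution and absorbances within 4% show that the vials held essentially the same amount of dye, since a difference that small is within ordinary filling and pipetting error. Equally bright bands show that both click properly, so there is no need for further testing or a concentration correction for your gels.

Keep the DMSO stocks in small, tightly capped aliquots at -20 °C, protected from light, where they should last for months. Let each aliquot reach room temperature before opening it, because DMSO readily takes up water. If a future vial arrives as a film or looks almost empty, spin it briefly, run the DMSO down the walls and vortex so that you recover all of the dye.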